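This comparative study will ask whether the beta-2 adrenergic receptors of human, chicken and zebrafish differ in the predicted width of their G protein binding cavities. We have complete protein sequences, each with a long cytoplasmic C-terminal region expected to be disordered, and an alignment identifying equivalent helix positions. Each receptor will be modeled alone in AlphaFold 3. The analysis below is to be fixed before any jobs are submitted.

Rationale. Widths will be interpreted only after cavity occupancy has been scored. For human PAR1, another G protein-coupled receptor, partner-free AlphaFold 3 models frequently have the disordered C-terminal tail inserted in the corresponding cavity. This is not established for adrenergic receptors, but their tails are long enough to reach. If it occurs here, an apparent species difference could reflect where each tail was placed.

Screening. We will generate about 25 full-length models per species and record how many contain tail residues within the cavity. If none does, full-length inputs will be retained, and scoring will be repeated on the final ensemble.

Response to insertion. Our first attempt at a remedy will be new predictions, on matched seeds, from sequences ending after helix 8, the short helix that follows transmembrane helix 7. The alignment will define an equivalent endpoint for each species. We will accept that endpoint only if helix 8 remains folded and a slightly different cut yields similar widths. Deleting tails from existing models is excluded, because it cannot alter the distances between the remaining residues.

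Comparison. We will measure two alpha-carbon distances at aligned positions, one between the cytoplasmic ends of helices 3 and 6 and one between those of helices 5 and 7. Within each species, we will compare full-length and shortened distributions, including the fraction below a single threshold for narrowness.

Final ensemble. Each species will contribute 100 models, from 20 seeds with five models per seed. Model frequencies do not estimate equilibrium populations, so species differences will be offered as hypotheses for experiments.

Decision rule. If the two inputs give matching distributions in every species, and still do at final size, we will report the full-length results. If the distribution shifts in any species, we will report that shift, state that real tail interactions are omitted by the cut, and base the primary comparison on the same aligned truncation in all three.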